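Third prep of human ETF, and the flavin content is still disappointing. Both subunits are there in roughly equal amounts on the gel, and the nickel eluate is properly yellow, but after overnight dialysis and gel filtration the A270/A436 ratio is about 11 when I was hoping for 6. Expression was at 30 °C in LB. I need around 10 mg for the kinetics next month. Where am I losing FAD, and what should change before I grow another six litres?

Most likely you're losing FAD during the overnight dialysis. A ratio of 11 suggests roughly half occupancy, although a half-loaded eluate would still look yellow, so some may never have bound.

Before growing more, try rescuing this prep. Incubate an aliquot with a fivefold excess of FAD and AMP (human ETF binds one of each) for two hours on ice, then desalt thoroughly. If the ratio approaches 6, treat the rest and confirm activity. If not, check for nucleic acid near 260 nm, which calls for nuclease and ion exchange. Otherwise, the apoprotein probably reloads poorly.

Next, try one litre with these changes:

1. Add 20 µM each of FAD and AMP to the lysis and nickel buffers, with 10% glycerol at about pH 7.5.
2. Skip dialysis. Incubate the eluate with excess cofactors and gel filter that day, keeping it cold and dark.
3. Desalt a little eluate immediately and read its ratio. A value near 6 implicates your old dialysis step, while 11 points to expression, in which case induce overnight at 20 °C in TB.

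Scale up from that yield, counting holoprotein by A436 (about 13.4 per mM per cm). If apoprotein persists, try a shallow ion exchange gradient and pool fractions by ratio.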